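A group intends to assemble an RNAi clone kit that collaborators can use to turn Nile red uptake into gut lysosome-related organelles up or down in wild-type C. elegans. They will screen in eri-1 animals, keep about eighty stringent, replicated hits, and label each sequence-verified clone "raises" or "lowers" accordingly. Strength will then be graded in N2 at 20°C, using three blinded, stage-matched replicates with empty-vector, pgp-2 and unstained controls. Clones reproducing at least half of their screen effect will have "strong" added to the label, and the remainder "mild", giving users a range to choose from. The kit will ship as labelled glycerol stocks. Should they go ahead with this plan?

The eri-1 mutation is there to make hits easier to find, but it also changes which genes can be silenced enough to matter. Feeding that pushes a transcript below a functional threshold in eri-1 may leave enough in N2 for entirely normal staining. The intestine responds well to feeding RNAi, so many clones should transfer, but nothing guarantees that all eighty will. Replication and sequencing establish the screen effect and the insert's identity, without establishing activity in wild type.

The other ingredients are less troubling. Gut granules fluoresce without Nile red, which the unstained controls address. RNAi can slow development and so alter staining, but the animals are stage-matched. The feeding bacteria and induction conditions can affect the gut, but empty vector shares both, and pgp-2 shows whether feeding and staining worked.

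The N2 experiment should therefore give sound measurements, and the difficulty lies in turning them into labels. "Mild" has no lower limit. A clone retaining 40% of its effect, one doing nothing and one acting in the opposite direction would all receive it, along with a direction assigned in eri-1. A collaborator choosing "lowers, mild" could get an inert stock and conclude that modestly reducing uptake has no consequence. The group will already hold the data needed to prevent this.

They should run the experiments as designed but change the labelling rule before shipping. A clone should enter the kit only if it differs from empty vector in N2, in the labelled direction, consistently across replicates and by more than control variation. Those that pass can be graded strong or mild as planned. The rest should be left out as unconfirmed in wild type, even if that makes the kit smaller.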